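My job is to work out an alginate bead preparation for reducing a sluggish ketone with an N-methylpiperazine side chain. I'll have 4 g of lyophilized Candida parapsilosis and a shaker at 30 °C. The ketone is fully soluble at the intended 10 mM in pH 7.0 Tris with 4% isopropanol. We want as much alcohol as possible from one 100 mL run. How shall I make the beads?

Solubility is the obvious suspect with a slow substrate, but this one dissolves at the working concentration.

What I do have to choose is something to turn a liquid into a solid with the catalyst inside. Whatever does that remains there during the reaction, and could affect either turnover or transport. A fast reaction might finish anyway, but mine has no time to spare. If I reach for calcium automatically, I may get a mediocre yield and put it all down to the ketone.

I couldn't deduce the better ion, but for this yeast zinc is known to be capable of taking slow piperazine ketones much further. Perhaps it supports the zinc-dependent reductase, though that is untested. Zinc beads wear out faster over repeated cycles, and I have only one, so zinc goes first.

I'll dissolve 0.8 g alginate in 40 mL water at 50 °C, cool it, and stir in the cells with 20 mL water for an hour. Most will be dripped into chilled 2% w/v zinc chloride, and a little into calcium chloride. After 12 hours and three Tris washes, I'll compare small portions over a day. If conversion and enantiomeric excess support it, the main run gets 30 g of unused zinc beads.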